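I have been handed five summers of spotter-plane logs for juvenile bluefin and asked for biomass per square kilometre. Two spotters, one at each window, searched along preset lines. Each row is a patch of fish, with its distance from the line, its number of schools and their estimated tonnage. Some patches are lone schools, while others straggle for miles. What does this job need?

My instinct is a detection function with patch size as a covariate. But who decided where patches ended? Spotters may split nearby patches and lump distant ones, which looks like missing small, distant patches. I would then be correcting for fish already counted.

Regrouping preserves totals, so I will first plot total schools and total tonnage in equal-width distance bands, bootstrapping transects. If both stay flat to distance w, I will use a strip transect: tonnage within w divided by 2wL, where L is distance searched. That gives a relative index. If totals fall, I will narrow the strip or model detection of individual schools.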